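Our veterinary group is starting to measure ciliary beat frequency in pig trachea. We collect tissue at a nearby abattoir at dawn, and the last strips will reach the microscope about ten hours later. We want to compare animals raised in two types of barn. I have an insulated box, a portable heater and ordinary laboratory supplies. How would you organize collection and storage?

Choose the holding liquid first. Saline on ice is the obvious option, but in mouse trachea cold plain saline promptly stops over a third of the beating cells, and prolonged refrigeration is also harmful.

Try 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter for collection, transport and imaging. Hold it at 37–37.5 °C without added CO₂. This keeps mouse cilia beating for twelve hours with no added calcium, magnesium or buffer.

The evidence is slim even in mice, and pigs need their own validation. Split a pilot trachea between this solution and L-15 with 10% fetal bovine serum. Over ten hours, follow frequency, viability, pH, beating cells per field and movement of 1 µm beads, since a few survivors can give normal frequencies.

Above all, match the time since collection between barns. Mouse frequency gains roughly a third over twelve hours with glucose and declines without it. If pig tissue behaves similarly, always imaging one barn first would create a false difference.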